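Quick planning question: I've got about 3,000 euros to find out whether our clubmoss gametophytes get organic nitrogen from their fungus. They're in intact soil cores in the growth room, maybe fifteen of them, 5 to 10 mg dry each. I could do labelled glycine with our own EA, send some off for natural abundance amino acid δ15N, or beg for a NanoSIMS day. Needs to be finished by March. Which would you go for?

I'd use glycine labelled with both 13C and 15N on your own EA. Natural abundance won't establish transfer, and NanoSIMS needs labelling anyway.

- Give six gametophytes 2-13C,15N-glycine (about 1 mM), injected a centimetre or two away.
- Treat five likewise after cutting around them to sever hyphae, which controls for direct uptake.
- Leave four unlabelled, keeping treatments in separate cores.

Harvest at about 48 hours, rinse in 0.5 mM CaCl2, and run 2 to 3 mg each, checking sensitivity on spare plant tissue first.

Excess of both labels, reduced by severing, supports organic uptake through the fungus, while 15N alone is inconclusive. The EA can't separate plant cells from their internal fungus, so fix and embed a sliver of each before drying, and pencil in NanoSIMS now for the best two.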